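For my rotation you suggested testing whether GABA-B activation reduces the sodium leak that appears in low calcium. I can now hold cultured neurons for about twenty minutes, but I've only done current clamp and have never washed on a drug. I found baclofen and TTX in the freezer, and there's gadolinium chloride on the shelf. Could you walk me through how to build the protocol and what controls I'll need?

Use voltage clamp at −70 mV and compare the low-calcium shift in holding current before and during baclofen. Use a cesium methanesulfonate internal with 4 mM MgATP and 0.3 mM GTP. Cesium suppresses baclofen's potassium current, which would mimic reduced leak, and GTP sustains receptor signaling. Keep 0.5 to 1 µM TTX throughout, plus synaptic blockers if available.

Record three minutes in 2 mM calcium, then about two minutes each in 0.1 mM calcium and 0.1 mM with 20 µM baclofen. Wash for five minutes in low calcium and finish with 10 µM gadolinium, which reverses poorly. Keep magnesium constant and use HEPES, because phosphate and bicarbonate precipitate gadolinium.

Average the last 30 seconds of each condition, and express baclofen's effect as a fraction of the low-calcium response. Give a −5 mV pulse every ten seconds, rejecting cells whose access exceeds 25 MΩ or changes by over 20%.

Interleave vehicle cells to measure rundown, test baclofen in normal calcium, and confirm the receptor with 2 µM CGP55845. Later, check that replacing sodium with NMDG removes the effect. If you only have potassium internal, add 200 µM barium to the bath throughout.

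First, practice switching solutions with dye at about 2 mL/min to time the exchange. Then spend a day getting a reversible low-calcium response before adding any baclofen. If it stays tiny or goes outward, low calcium may also be recruiting a voltage-dependent outward current that masks the leak. Try measuring during 50 ms steps to −100 mV, where that current should be minimal.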